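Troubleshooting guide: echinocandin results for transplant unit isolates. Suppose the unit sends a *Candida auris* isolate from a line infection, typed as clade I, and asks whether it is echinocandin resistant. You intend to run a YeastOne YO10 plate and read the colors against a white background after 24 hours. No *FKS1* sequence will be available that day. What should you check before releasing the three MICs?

The detail that matters is clade I combined with a color reading of caspofungin. Roughly a third of *FKS1* wild types in this clade, and more in some clonal groups, turn that entire row pink. They read above 8 mg/L despite low reference MICs. True mutants also give all-pink rows, so the result can be neither accepted nor dismissed on sight.

If the caspofungin row is entirely pink, disregard its color. Compare growth with the drug-free well and record the lowest concentration that reduces it by about 50%. Note that you used this subjective, off-label endpoint. If the row does change color, take the first purple or blue well, even when pink reappears higher up.

Whatever caspofungin shows, read anidulafungin and micafungin by color, including when their rows are all pink. Flag a possible mutant if either MIC exceeds 0.25 mg/L.

With a caspofungin growth MIC of 0.5 mg/L or less and no flag, treat the pink as a likely artifact and record the growth MIC. With undiminished growth and high MICs for the other two drugs, keep the resistant reading. Consider gradient strips or *FKS1* sequencing if results conflict, if anidulafungin or micafungin reads a borderline 0.5 mg/L, or if the patient has previously received an echinocandin or isn't responding.

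Is this certain to work? No. Growth reading corrects most falsely resistant wild types, but either caspofungin endpoint can miss resistance, which is why the other two drugs are essential. Performance across laboratories and with mutants from other clades isn't established.

To test it at your bench, have two blinded readers apply both steps to sequenced wild types and mutants, including all-pink examples of each. If both clear most all-pink wild types and flag every mutant, use the procedure. Otherwise, send all-pink isolates for confirmatory testing.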